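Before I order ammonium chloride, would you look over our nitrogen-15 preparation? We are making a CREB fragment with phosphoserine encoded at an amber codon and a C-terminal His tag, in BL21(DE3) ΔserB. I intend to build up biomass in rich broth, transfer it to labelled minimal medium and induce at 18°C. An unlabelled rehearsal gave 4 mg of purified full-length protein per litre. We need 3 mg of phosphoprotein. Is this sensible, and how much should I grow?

Yes, keep your high-density protocol. It becomes a fidelity problem in hosts lacking release factor 1, such as B95 derivatives, where missed incorporation gives full-length protein containing ordinary amino acids. Your BL21 strain retains that factor. Failures will mostly terminate at the amber codon, and those chains never acquire your C-terminal tag, so the nickel column should remove them.

Grow the biomass, pellet it gently, resuspend in labelled minimal medium and induce cool, just as you rehearsed. Remember that ΔserB cells need serine, and that any unlabelled serine you supply will dilute the label.

Calculate the volume as target mass divided by the product of yield per litre, phosphorylated fraction and recovery from later steps. If you provisionally assume 0.8 for each of the last two, that is 3/(4 × 0.8 × 0.8), or about 1.2 litres.

Replace the assumed fraction by running your rehearsal sample on Phos-tag beside an unphosphorylated control, since cellular phosphatases can still act. Confirm the labelled product's mass as usual, then proceed to NMR.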